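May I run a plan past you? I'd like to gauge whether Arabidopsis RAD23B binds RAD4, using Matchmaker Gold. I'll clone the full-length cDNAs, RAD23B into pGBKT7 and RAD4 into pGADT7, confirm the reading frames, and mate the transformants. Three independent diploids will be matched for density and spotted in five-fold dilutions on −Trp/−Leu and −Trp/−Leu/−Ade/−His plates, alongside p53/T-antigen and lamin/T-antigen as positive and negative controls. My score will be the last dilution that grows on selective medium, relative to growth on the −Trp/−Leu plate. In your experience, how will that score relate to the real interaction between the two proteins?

Let's imagine that we get strong growth, both controls behave, and the score still turns out to be wrong. The p53 and lamin pairs tell us that the strains and plates work, but neither contains our bait. Nothing in the plan shows what RAD23B does when tethered to a promoter without RAD4.

That matters for this protein. RAD23 proteins are acidic, with long, flexible, low-complexity linkers, and such sequences often act as activation domains when fused to the Gal4 DNA-binding domain. RAD23B also has ubiquitin-like and ubiquitin-associated domains that can engage the yeast's own machinery. Self-activation is therefore a substantial risk. Demanding both ADE2 and HIS3 removes weak leakiness, but both respond to the same Gal4 fusion, so a reasonably active bait would switch on both. All three diploids would agree, and normalising to −Trp/−Leu would correct only for the number of viable cells.

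We could also imagine a false negative from poor expression of the large RAD4 fusion. That would matter if nothing grew, but it is the lesser concern. RAD4–RAD23 binding is well conserved, so we expect a real interaction, and that expectation makes misleading growth especially easy to accept.

Reasoning from the constructs, we would expect growth well down the dilution series, quite likely even without RAD4, so the score would overstate binding or be unrelated to it. Only a test can establish the size of that background. We should first spot pGBKT7-RAD23B with empty pGADT7, and empty pGBKT7 with pGADT7-RAD4. If the bait grows alone, we should swap the orientation, making RAD4 the bait and RAD23B the prey, and repeat the empty-vector controls. Growth clearly above those controls would support binding, although it would not measure affinity.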